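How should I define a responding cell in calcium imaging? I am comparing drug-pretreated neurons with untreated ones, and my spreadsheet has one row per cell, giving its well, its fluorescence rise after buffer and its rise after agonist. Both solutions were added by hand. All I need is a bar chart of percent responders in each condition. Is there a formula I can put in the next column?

A squirt of buffer is a physical stimulus, and pretreated neurons may really respond to it. Their signals can push the standard control-based threshold high enough to discard true agonist responders.

Use MIN(AVERAGE(buffer) + 3*STDEV(buffer), C), where "buffer" covers all cells in that well, and count agonist rises above the result. Choose C once, before comparing conditions, above the noise in pooled untreated buffer data but beneath obvious responses. Add a second chart showing the percentage of buffer rises above C, which reveals mechanical sensitivity. This rule has had limited testing, so vary C and check that your conclusion holds.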